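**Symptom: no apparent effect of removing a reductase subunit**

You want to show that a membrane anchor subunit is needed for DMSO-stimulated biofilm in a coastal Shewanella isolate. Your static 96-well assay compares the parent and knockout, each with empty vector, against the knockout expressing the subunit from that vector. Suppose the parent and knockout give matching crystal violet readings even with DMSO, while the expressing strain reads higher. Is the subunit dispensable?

**Possible cause:** In one Shewanella algae strain in static Marine Broth, an empty vector raises baseline biofilm enough to hide a roughly twofold DMSO response. An overexpressing complemented strain still reads higher, so that increase does not clear your controls. For your isolate and vector, masking is an open question.

**Action:** Repeat the assay with plasmid-free parent and knockout beside the three plasmid carriers, all with and without 35 mM DMSO. Grow 200 µl static cultures in strip plates for 24 h at 30 °C, then stain with 0.2% crystal violet. Photograph the bottoms and the air–liquid rings separately, because dissolving merges them. Then add 30% acetic acid and read OD590.

**Decision:** Use the totals if the vector changes nothing. If it is masking a phenotype, expect the plasmid-free pair to differ while the vector pair matches. In that case, report the defect from the plasmid-free pair and treat complementation as unfinished. Where a bottom difference remains visible under a heavier ring, first try extracting the bottom alone, an untested remedy.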